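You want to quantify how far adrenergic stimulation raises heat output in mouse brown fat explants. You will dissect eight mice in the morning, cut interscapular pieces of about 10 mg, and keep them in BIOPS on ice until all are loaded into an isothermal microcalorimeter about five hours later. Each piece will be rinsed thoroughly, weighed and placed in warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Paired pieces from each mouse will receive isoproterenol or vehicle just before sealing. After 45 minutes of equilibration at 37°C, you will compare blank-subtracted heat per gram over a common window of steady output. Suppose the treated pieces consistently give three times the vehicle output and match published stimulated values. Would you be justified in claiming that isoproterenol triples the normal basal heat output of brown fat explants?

Pairing pieces within each mouse takes care of differences between animals, and weighing errors on 10 mg of tissue should scatter the ratios rather than consistently favour the drug. Equilibration, blank subtraction and a common steady window make heat from loading an unlikely explanation. I believe that isoproterenol tripled the output of these pieces relative to vehicle.

But is the vehicle output normal? Every piece will have spent about five hours on ice in BIOPS, a potassium-rich solution with very little free calcium, designed to preserve mitochondria in tissue that is usually then permeabilized. My measurement depends on intact cells. Cold slows their ion pumps, and this medium depolarizes them and can disturb their calcium stores. Rinsing removes the solution, but I cannot assume that 45 minutes of warmth restores resting metabolism. Since both members of a pair were stored, a lasting disturbance could appear in all eight mice without spoiling the consistency at all.

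The match to published stimulated values argues against extensive cell death or loss of thermogenic capacity. It says much less about the resting rate. Stimulated heat comes largely from fatty acids activating UCP1, whereas resting heat depends on ATP turnover and residual proton leak, so one can survive storage while the other shifts. If fresh tissue gave 2 units at rest and 3 when stimulated, and storage lowered only the resting value to 1, I would report a tripling where the fresh response was 50%. Storage could instead raise resting output as cells rebuild their ion gradients, making my ratio too small. These data cannot tell me the size or direction of the error.

I would therefore claim only a threefold increase over vehicle in explants stored cold in BIOPS. Before saying anything about normal basal output, I would stagger a few dissections and load pieces promptly, comparing them with stored pieces from the same mice, each with and without isoproterenol. Storage may prove harmless, but until then the broader claim is unjustified.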